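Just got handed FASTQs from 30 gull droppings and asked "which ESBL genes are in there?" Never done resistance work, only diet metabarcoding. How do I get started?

First ask how the libraries were made. You need shotgun metagenomes or genomes of cultured isolates, because 16S or diet amplicons can't answer this. Assuming Illumina shotgun data, I'd screen the reads for gene families, then assemble to get exact names. All the tools below are on Bioconda.

Trim with fastp and note each sample's depth. Run KMA against the ResFinder database, starting with at least 90% identity and 60% gene coverage, and keep weaker hits as tentative. Then assemble each sample with MEGAHIT and run AMRFinderPlus on the contigs. If these are isolates, just assemble with SPAdes and go straight to AMRFinderPlus. Try two samples first, along with public reads from a known ESBL isolate as a positive control, and record your database versions. Galaxy is a good alternative if you lack a server.

The main trap is that a beta-lactamase hit isn't necessarily an ESBL. CTX-M is your main target and can generally be counted as one, with CTX-M-15, CTX-M-1 and CTX-M-14 common in gulls. TEM and SHV depend on the allele: TEM-1 and SHV-1 aren't ESBLs, whereas TEM-52 and SHV-12 are, despite differing by only a few amino acids. Short reads often can't separate these, much like a barcode that only resolves to genus. Name an allele only when you have a full-length, exact protein match supported by the mapped reads, and otherwise report the family as unresolved. List AmpC genes such as CMY-2 and any carbapenemases separately, since your colleague will want to know.

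Hand back a table of sample, gene, identity, coverage, depth and ESBL status. Call negatives "not detected", because droppings can be dominated by host and food DNA, and ESBL carriers are often too rare for shotgun sequencing. If they really want prevalence, ask whether material remains for CTX-M qPCR or, if it's fresh or stored in glycerol, plating on MacConkey with 1 mg/L cefotaxime.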